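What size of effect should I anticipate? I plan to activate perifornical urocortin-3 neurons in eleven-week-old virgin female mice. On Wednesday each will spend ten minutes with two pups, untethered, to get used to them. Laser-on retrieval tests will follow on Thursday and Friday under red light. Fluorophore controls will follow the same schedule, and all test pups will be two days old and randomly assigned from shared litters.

Differences between pups could affect retrieval, but matching their age and assigning them randomly keeps that from favouring either group.

I would pay more attention to the warm-up, because it contains the very experience whose outcome you want to change. Animals learn whether or not we count a session as data, and an intervention that disrupts an unpractised behaviour may do little once it is established.

Wednesday is each female's first encounter with pups, and it takes place without stimulation. That alone can establish parenting that persists when these neurons are later activated, probably because she has learned it. I would therefore expect a small effect or none, with both groups retrieving well, and you might label susceptible females resistant. The evidence is too thin for me to give you a number.

Remove Wednesday's pups and use that day for habituation to the room and tether. Then run three daily tests with the laser ON, OFF and ON, identically in controls, with about fifteen females per group. Place two pups opposite the nest, allow five minutes from first snout contact, and stop immediately if one is bitten. Test the group-by-session interaction. On this schedule the groups may look alike at first, but expect controls to improve with each test while stimulated females worsen in the second ON session.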